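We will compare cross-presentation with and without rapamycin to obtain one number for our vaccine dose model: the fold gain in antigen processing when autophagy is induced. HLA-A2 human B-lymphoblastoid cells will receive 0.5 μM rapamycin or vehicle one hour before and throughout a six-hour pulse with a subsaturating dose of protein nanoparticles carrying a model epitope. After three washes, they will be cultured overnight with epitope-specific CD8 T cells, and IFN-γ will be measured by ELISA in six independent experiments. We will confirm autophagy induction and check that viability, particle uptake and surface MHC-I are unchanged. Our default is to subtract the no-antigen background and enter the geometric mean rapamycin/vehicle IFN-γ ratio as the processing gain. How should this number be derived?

I need a fold change in processing, but I am measuring T-cell output. The viability, uptake and MHC-I checks cover several alternative explanations, so what remains is mainly the step from displayed peptide to IFN-γ.

That step has a threshold and a ceiling, and a subsaturating particle dose does not make it proportional. If the local log-log slope is two, doubling presentation quadruples IFN-γ. If it is one half, the same doubling gives 1.4-fold. Background subtraction and six repeats fix neither case. I therefore need the horizontal shift between dose-response curves, which tells me how much less antigen gives the same response.

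That comparison assumes equally responsive T cells in both arms, so do three washes remove the rapamycin? They should clear the medium, but the drug is lipophilic and binds abundant intracellular FKBP12. Suppose a well holds 100,000 presenting cells of about a picoliter each, retaining 1–10 μM drug. That is 0.1–1 pmol, or 0.5–5 nM if released into 200 μl. Rapamycin acts around a nanomolar, so even partial release overnight could suppress IFN-γ and hide a real gain. I cannot dismiss that, and none of the planned checks would detect it. Extra quick washes would do little to empty this reservoir.

The minimal epitope peptide offers a calibration because it bypasses processing. Loaded onto identically treated and washed cells, it should experience the same carryover, along with any change in costimulation or adhesion. If rapamycin makes particles 1.5 times as potent but peptide only half as potent, the processing estimate is threefold. This works only if the curves are reasonably parallel. A lowered ceiling would spoil a simple shift, so it is safer to convert each response through its own arm's peptide curve first.

I would therefore run a particle titration and a matched peptide titration in both arms of every experiment. After background subtraction, I would convert particle responses within the rising range into peptide equivalents, then calculate the vehicle/rapamycin ratio of particle doses giving equal equivalents. The model gets the geometric mean of those six ratios with its confidence interval, over the dose range where the ratio is stable. I would label it rapamycin's dose-equivalent processing gain, since confirming autophagy induction does not show that autophagy caused it.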